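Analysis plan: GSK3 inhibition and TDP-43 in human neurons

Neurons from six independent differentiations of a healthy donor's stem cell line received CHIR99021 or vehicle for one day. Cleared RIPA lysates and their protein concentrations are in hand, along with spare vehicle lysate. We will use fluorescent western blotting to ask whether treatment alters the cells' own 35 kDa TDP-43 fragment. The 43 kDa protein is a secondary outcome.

The primary antibody will be Abcam ab57105, because the main outcome depends on detecting a scarce band. Proteintech 10782-2-AP would be the conventional choice, given that its immunogen overlaps the fragment, but it can miss basal amounts while staining full-length protein well. GSK3 inhibition may remove over half of the fragment with little change at 43 kDa, so that failure would make a responsive culture appear unaffected.

1. We will compare both antibodies on spare lysate first. The preference comes from limited experience in neuroblastoma cells, findings elsewhere are mixed, and lots may differ. To pass, an antibody must give a vehicle fragment band that would remain measurable after losing more than half its signal. An absent band will prompt a review of the antibody, since longer exposure also raises background.

2. Equal amounts of protein will be separated on 4–12% gels and wet-transferred to PVDF. Provided it passes, ab57105 will be applied at 1:1,000 overnight at 4°C and detected with a near-infrared anti-mouse secondary. We will also probe a loading control.

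3. We will record an unsaturated image of the 43 kDa band and an overexposed view to find the fragment. Each band will be quantified from raw data in which it is unsaturated, after checking that full-length signal does not enter the fragment's region.

4. After local background subtraction, we will calculate full-length/loading control, fragment/loading control and fragment/full-length. Each will be divided by the matching vehicle value, with the differentiation as the replicate. Agreement between the two fragment ratios will count against a normalisation artefact.

5. If further cultures are available, TDP-43 knockdown will test band identity. A caspase-generated fragment should also rise with staurosporine and fall with Q-VD-OPh.

Conclusions will cover soluble protein only. A weaker band could reflect reduced cleavage, faster clearance or aggregation.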